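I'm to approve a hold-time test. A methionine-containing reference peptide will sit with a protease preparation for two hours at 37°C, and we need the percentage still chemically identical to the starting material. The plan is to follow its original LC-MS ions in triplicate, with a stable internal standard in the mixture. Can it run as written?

Injection variability is the obvious worry, but the internal standard takes care of that.

More interesting is that we're watching a single form of a molecule that can take several. A narrow detector reports the others as missing, much as some antibodies stain a free HIV envelope subunit yet, for unknown reasons, overlook the precursor containing it. Here methionine could oxidize and move whole peptide off the monitored masses. In a cleavage assay I'd have to add that material back, or I'd overstate proteolysis.

But that error requires the unseen form to belong in the total, and our total is chemically unchanged peptide. An oxidized molecule fails that definition as surely as a cut one does. Even heavy oxidation would leave the reported percentage correct, whereas adding it back would inflate the answer.

I'll approve the plan: original ions only, divided by the internal standard, relative to time zero.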